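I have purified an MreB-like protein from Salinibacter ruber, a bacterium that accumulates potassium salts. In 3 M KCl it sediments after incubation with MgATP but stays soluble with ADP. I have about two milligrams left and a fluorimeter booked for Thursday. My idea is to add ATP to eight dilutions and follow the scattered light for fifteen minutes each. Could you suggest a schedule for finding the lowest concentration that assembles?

Test whether the polymer is visible before committing your stock. A salt-adapted actin can sediment yet scatter no more than buffer, so all eight traces could be flat. Crowding can reveal it, probably by bundling small filaments.

Before Thursday, exchange the protein into nucleotide-free assay buffer. Try your top concentration with and without 17.6% PEG 8000, adding 3 mM MgATP and allowing three hours at 37 °C. Give each condition an ADP partner and a protein-free blank. Look for KCl crystals, which PEG encourages. Adjust PEG until only ATP gives a clear signal, or drop it if the plain sample scatters well. This recipe rests on one archaeal protein, so your pilot decides whether it transfers.

On Thursday, incubate the dilutions in tubes for three hours, read at 90° and 315 nm, and revisit a few to confirm they have leveled off. Subtract matching blanks and fit intensity against total protein C as I = b + m·max(0, C − Cc).

Crowding can move the threshold Cc, so report it as apparent alongside a PEG-free sedimentation estimate.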